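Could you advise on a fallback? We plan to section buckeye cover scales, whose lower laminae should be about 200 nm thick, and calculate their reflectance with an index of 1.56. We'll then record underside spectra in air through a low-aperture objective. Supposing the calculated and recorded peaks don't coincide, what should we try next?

You're asking an idealised model to turn one kind of measurement into another. Such a model can draw the right curve in the wrong place, and repeating the measurements won't remove a steady error. Here the ideal peak is near 415 nm, but you may record 455–495 nm and discard good sections as faulty.

Lamina peaks and troughs can lie 40–80 nm to the red of the calculation, as though the film were 20–25 nm thicker. Nobody knows why, and neither tilt nor metal coating accounts for it. Other labs' results are mixed, so first see whether your mismatch is consistent. Pair sections with spectra at several thicknesses, fit one wavelength offset, and test it on scales left out of the fit. Go back to your preparation if the offsets are erratic or the spectral shapes disagree.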